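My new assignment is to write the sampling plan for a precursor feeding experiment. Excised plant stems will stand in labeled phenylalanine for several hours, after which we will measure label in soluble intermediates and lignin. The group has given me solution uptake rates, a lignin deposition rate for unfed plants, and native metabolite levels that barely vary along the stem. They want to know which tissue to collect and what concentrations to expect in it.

Each segment's reading reflects what reaches it after the tissue below has taken a share. The base gets first access and is busy making lignin, so it probably removes much of the phenylalanine while the water moves on. Uniform native pools tell me nothing about that delivery.

I could multiply uptake rate by time and feed concentration, but that only gives a ceiling. Subtracting the unfed lignin rate won't rescue the estimate, because extra phenylalanine appears to raise consumption and much label goes untraced. Calling the remainder free phenylalanine could overstate the upper pool a hundredfold.

For flux, I'll collect the basal 2 cm, rinse it, and pool about ten pieces per replicate. Whole stems would dilute the signal. Higher up, I'll expect twenty- to thirtyfold less free label and center my standards on one-twentieth of the basal concentration.

That factor rests on limited Arabidopsis evidence, and basal capture is an inference. My first job is therefore a pilot measuring labeled and unlabeled pools in consecutive 2 cm segments at our dose and duration.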